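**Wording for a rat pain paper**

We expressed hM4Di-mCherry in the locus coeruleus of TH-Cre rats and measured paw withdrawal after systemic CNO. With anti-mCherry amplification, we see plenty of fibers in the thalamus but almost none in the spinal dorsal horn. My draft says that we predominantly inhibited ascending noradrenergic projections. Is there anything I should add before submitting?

**Best answer**

Remove that claim for now. Your stain locates the receptor fusion, which can be undetectable in some axons even with amplification. Systemic CNO acts on cell bodies, so spinal output could have fallen too.

Map the axons with unfused mCherry, matching vector, injection, expression time, labeled cell population, staining and imaging. Your pathway needs its own check. If spinal fibers appear, count them as potentially inhibited.

Until then, write: "Receptor immunoreactivity was sparse in the dorsal horn, but the fusion may underreport projections, and inhibition may have included descending outputs."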